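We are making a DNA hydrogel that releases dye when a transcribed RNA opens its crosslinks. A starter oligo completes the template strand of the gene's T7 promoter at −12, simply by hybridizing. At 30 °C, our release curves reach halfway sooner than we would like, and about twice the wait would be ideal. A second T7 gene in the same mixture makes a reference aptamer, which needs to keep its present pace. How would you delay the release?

Most people would lower the polymerase first, but your reference would slow too. Move the release gene's nick instead. Your present template nick allows almost full speed, while a non-template nick at −12 should give around double the wait.

Use an unbroken template strand carrying the docking arm, and have a new starter, at least equimolar to the gene, complete the non-template strand. Keep the promoter sequence unchanged.

That estimate may not transfer to a gel, so measure half-release times for both versions while watching the reference.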